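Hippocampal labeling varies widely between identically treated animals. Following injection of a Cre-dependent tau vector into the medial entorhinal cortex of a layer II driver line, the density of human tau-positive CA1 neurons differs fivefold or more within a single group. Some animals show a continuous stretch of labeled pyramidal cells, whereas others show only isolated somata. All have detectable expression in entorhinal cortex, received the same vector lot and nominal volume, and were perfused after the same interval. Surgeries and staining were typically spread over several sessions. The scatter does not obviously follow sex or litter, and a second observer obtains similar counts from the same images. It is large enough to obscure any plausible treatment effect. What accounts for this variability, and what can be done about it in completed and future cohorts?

The likeliest cause is variation in how many CA1-projecting entorhinal neurons were transduced. These cells sit in small layer II clusters, so slight targeting errors, reflux or a partial clog can change the effective dose severalfold while leaving detectable expression. In Wfs1-Cre mice, injecting roughly 0.4 mm too ventrally can also shift spread from CA1 toward the dentate gyrus. Staining batch and sampling level come next, since agreement between observers validates only the counting.

For completed cohorts:

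1. Plot counts by surgery date and staining run to see which they follow.
2. Count tau-positive layer II neurons in serial sections. If they predict CA1 labeling, use them as a covariate, provided treatment does not itself alter entorhinal expression. Map injection depth blind to hippocampal results, and analyze dorsal and ventral placements separately.
3. Restain spare sections together and sample CA1 at matched, regular intervals, because a topographic projection is easily missed. Count dentate neurons too, since strong dentate labeling with sparse CA1 suggests a ventral placement.
4. Check heavily labeled animals for vector reaching hippocampus, especially with Wfs1 drivers, since CA1 also expresses Wfs1. Vector RNA in CA1 somata by in situ hybridization suggests direct transduction. Make any exclusions blind to treatment.

For future cohorts, verify coordinates with dye and use a Cre-dependent reporter to confirm that your depth labels axons in CA1. Inject at about 50 nL/min, confirm meniscus movement and wait ten minutes before withdrawal. A vector with a nuclear reporter helps distinguish transduced cells from recipients. Balance groups across sessions, set targeting criteria beforehand and calculate animal numbers from the observed variance. If scatter persists after adjustment, treat existing negative results as inconclusive.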